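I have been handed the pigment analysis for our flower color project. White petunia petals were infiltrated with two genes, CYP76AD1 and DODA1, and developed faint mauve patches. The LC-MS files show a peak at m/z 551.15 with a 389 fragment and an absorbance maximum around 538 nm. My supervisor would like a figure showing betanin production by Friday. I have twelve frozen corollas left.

A figure labeled betanin today would claim a sugar position that nobody has measured. We supplied no glucosyltransferase, so a petunia enzyme presumably chose it. Betanin carries glucose at position 5 and gomphrenin I at position 6, and both fit everything in these files.

In Nicotiana benthamiana, this gene pair is expected to give mainly gomphrenin I, probably through a host enzyme. The evidence is thin and may not carry over to petunia, so I need to test both candidates.

I'll get betanin from beetroot, which also locates isobetanin, and gomphrenin I from Gomphrena globosa flowers. I'll try C18 with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, adjusting until the standards resolve. Then I'll run cold extracts of several corollas beside untreated petals and compare retention times.

Last, I'll spike separate aliquots with each standard. The right one should enlarge my peak without splitting it. If neither does and isobetanin is also excluded, the figure will say "unassigned betanidin hexoside."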